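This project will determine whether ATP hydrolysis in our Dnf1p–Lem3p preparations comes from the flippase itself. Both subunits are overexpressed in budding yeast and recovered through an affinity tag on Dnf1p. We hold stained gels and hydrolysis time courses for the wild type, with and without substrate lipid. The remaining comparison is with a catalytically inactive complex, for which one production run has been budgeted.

We will use the actuator domain's glutamate-to-glutamine dephosphorylation mutant as the primary control. Its Drs2p counterpart, E342Q, purifies at wild-type levels, whereas the phosphorylation-site mutation D560N severely reduces expression of both subunits. Such a loss would also deplete associated contaminants, leaving absent activity uninterpretable. Because this precedent is qualitative and may not extend to Dnf1p, we will first quantify both subunits in pilot eluates from equal culture volumes. Production volume will equal the wild-type volume divided by the mutant's relative yield. The endpoint will be loss of lipid-stimulated hydrolysis despite normal recovery.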